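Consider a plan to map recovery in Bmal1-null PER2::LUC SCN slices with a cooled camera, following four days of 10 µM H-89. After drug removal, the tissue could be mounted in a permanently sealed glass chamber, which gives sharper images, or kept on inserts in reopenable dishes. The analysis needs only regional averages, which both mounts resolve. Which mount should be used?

Losing sharpness might seem the main risk, but regional averages do not require it.

More important, permanent sealing allows just one attempt to restart a rhythm that depends on cellular interactions. For reasons still unknown, ending a long inhibition is sometimes insufficient to revive such a rhythm. The chamber could thus yield a map of apparently disabled regions in tissue that is able to recover.

Choose the dishes. In whole-slice recordings, Bmal1-null explants usually resume after a second H-89 washout, while wild types need only one. The evidence is slim, and the same delay in regional images is a suspicion to be checked. Transfer the inserts into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, and image for three to seven days. Repeat the transfer, realign by anatomical landmarks, and image for at least another week. Compare the two maps before describing any region as persistently suppressed.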